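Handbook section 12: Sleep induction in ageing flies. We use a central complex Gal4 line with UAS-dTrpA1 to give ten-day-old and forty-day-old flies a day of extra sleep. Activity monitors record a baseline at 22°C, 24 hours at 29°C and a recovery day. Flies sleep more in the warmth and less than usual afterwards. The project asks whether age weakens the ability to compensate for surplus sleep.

Most people would start by comparing the recovery deficit between ages. However, many brain drivers also label the ventral nerve cord, which could cause that deficit even when brain cells induce the sleep. Parental controls cannot locate either effect.

1. At each age, run driver > dTrpA1 with and without tsh-Gal80, which represses cord Gal4. Include matching parental controls and keep sex and lighting unchanged, since both affect sleep.
2. Image GFP at identical settings. Cord signal must vanish and target labelling remain, so tsh-expressing targets are unsuitable.
3. For activation and recovery separately, subtract the controls' change from baseline from the experimental change, because temperature itself alters sleep.
4. Test whether Gal80 changes each effect, since lost significance does not establish a difference.

If comparable induction remains without the deficit, the deficit requires tsh-expressing cells and should not be scored as compensation. If both remain, homeostasis is possible but unproven. If both disappear, neither belongs demonstrably to the brain target alone. Evidence for this separation is narrow, so check each age yourself.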